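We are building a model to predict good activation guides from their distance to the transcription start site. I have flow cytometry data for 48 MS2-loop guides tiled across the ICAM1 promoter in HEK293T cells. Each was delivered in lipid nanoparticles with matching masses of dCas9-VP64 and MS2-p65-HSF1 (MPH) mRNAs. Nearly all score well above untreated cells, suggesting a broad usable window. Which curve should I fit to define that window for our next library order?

Hold off on fitting, because the broad window may be background. At your proportions, MPH can activate a promoter regardless of targeting, making inactive positions look usable. Your untreated baseline cannot correct for this, so the model needs new measurements.

1. Take a validated guide, or your best candidate, and a scrambled guide with the same loops.
2. Put each RNA in its own particles. Per 100,000 cells, fix dCas9-VP64 at 80 ng and guide at 100 ng. Test both guides with no MPH and across 0.1 to 100 ng, sampling closely around 0.6 ng. That corresponds to 0.8 : 0.00625 : 1 for dCas9-VP64 : MPH : guide, a starting estimate borrowed from a different promoter and cell type.
3. Keep the smallest MPH amount at which targeting minus scrambled percent positive approaches its peak and scrambled staining stays around baseline.
4. Package the RNAs together in those proportions, titrate the total, and verify the scrambled control. If it rises, decrease MPH and check MPH alone.

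Now rerun the 48 guides, plot their scrambled-subtracted values against position, and choose your curve and window from that plot.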